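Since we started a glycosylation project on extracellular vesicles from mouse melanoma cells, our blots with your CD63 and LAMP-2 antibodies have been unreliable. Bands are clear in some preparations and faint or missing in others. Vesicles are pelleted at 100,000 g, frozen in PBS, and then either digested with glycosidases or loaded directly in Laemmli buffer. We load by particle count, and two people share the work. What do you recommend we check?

Check first whether the faint samples were reduced. Many CD63 antibodies need intact disulfide bonds, as do some against LAMP-2, and DTT can come from either the Laemmli buffer or the glycosidase denaturing buffer. Sort your existing blots by operator and digestion, then work through these causes.

1. Sample treatment may differ between operators. Compare recipes and standardise on non-reducing buffer at 70°C for 10 minutes, unless the datasheet specifies otherwise. For digests, denature in SDS without DTT, add NP-40 to 1% before PNGase F, and allow longer, up to overnight.

2. Digestion may remove the epitope. If your LAMP-2 clone is GL2A7, expect a blank lane after PNGase F, though this may not hold in every lab. For each antibody, check whether the signal survives a mock digest but disappears with enzyme. Look for deglycosylated CD63 near 25 kDa and LAMP-2 near 40 to 45 kDa. If they are absent, use antibodies against unglycosylated peptides for those lanes, validated on the digested protein.

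3. Equal particle counts may contain unequal amounts of vesicles. Counts include serum particles and aggregates, and pigmented melanoma cells can add melanosomes. Standardise the collection medium and time, preclear at 10,000 g, wash the pellet, and load 5 to 10 µg of protein. Confirm with a total protein stain, since melanin interferes with colorimetric assays.

4. Vesicles may be lost during handling. Mark the pellet's expected position, resuspend it the same way each time, and store single-use aliquots in low-binding tubes at −80°C. Counting before freezing hides storage losses.

The quickest test is for both people to process one preparation four ways: non-reduced, reduced, mock-digested and digested. Run these beside 20 µg of non-reduced cell lysate. Differences between treatments point to the epitope, while differences between people point to handling. Also probe good and bad preparations for ALIX or TSG101, which should fade alongside your targets if vesicle input is low.

If the lysate is weak too, confirm that both antibodies are validated for mouse, and send us the lot numbers and uncropped blots.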